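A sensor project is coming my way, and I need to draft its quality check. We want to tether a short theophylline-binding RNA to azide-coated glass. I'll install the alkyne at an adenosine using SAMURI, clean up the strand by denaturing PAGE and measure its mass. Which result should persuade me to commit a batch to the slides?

I should anticipate +28 Da after PAGE. Other short SAMURI products start at +38 Da, finish purification at +28 Da and still click, so demanding +38 could cost me good sensor material. Ring opening and deformylation are the likely chemistry, though unproven.

To see whether this aptamer follows suit, I'll measure it fresh and again purified, using m/z 296.13 for any purified digest. Before rejecting anything at +28 Da, I'll try a biotin azide click in solution. If it shifts on a gel against unclicked product, that batch goes onto the glass.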